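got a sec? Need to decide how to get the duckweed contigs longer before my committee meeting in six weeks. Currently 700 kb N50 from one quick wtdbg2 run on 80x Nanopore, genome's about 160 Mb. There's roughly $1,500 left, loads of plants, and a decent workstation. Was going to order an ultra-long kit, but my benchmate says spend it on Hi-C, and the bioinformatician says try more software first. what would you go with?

I'd go with the bioinformatician and hold the money for a week. One quick wtdbg2 run says little about what 80x can do, and a different assembler could well get you to several megabases for free.

Check your read N50, then run Flye with --nano-hq for recent high-accuracy basecalls or --nano-raw for older ones, adding --genome-size 160m --asm-coverage 50 to save memory. Try NextDenovo too, or hifiasm in ONT mode if the reads are R10.4.1. Each should take a day or less. If you used fast basecalling and have the raw signal and a GPU, redo it in super-accuracy mode first. Compare total size, BUSCO and read support across joins as well as N50, and screen out bacterial contigs, since duckweed carries plenty of passengers.

If those disappoint and your reads are the older, noisy kind, run wtdbg2 with both ordinary (-p 0 -k 17) and homopolymer-compressed (-p 19 -k 0) k-mers. The two runs can break in different places, so if they recover different BUSCO genes or span each other's gaps, try combining them with quickmerge and repeat those checks.

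If everything stalls around a megabase and you have little coverage in reads over 30 kb, buy longer reads. A gentle nuclei prep, size selection and an ordinary ligation library on one flow cell is the safer route. The ultra-long kit is better if your reads are already long and the contigs end in big repeats, but it's fussy with plant DNA, and kit plus flow cell could exceed your budget.

If the contigs reach a few megabases, spend the money on Hi-C. It orders them into chromosomes but won't lengthen the contigs themselves. About 50 million read pairs, scaffolded with YaHS, is plenty. Get a quote now, because both $1,500 and six weeks are tight.

Meanwhile, bulk up a single clone, axenic if possible, since either route needs fresh tissue. Two days in the dark before harvest will cut the starch.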